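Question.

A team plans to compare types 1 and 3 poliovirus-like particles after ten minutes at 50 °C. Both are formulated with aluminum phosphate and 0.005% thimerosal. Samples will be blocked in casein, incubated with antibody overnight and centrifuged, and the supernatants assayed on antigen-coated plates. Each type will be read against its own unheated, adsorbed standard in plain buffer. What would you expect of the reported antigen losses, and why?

Model answer. The obvious concern is that aluminum particles will foul the wells, but centrifugation removes them before plating.

More important is that the samples contain a soluble ingredient missing from the standards. Anything that follows a sample through preparation can impair the final reaction, while a cleaner calibrator responds normally. DNA extracted from cat faeces, for instance, can retain PCR inhibitors that make infected animals appear free of parasites.

Here the ingredient is thimerosal. It lowers the maximum optical density and alters the slope even without heating, with damage to the coating antigen or antibody the suspected cause. In a competitive assay, low optical density is interpreted as abundant antigen. The reported losses may therefore be too small, making both types seem sturdier than they are. The size of the bias cannot be predicted, and dividing by a starting value need not cancel it when the curves differ in shape.

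The team should read each heated sample against an unstressed 4 °C reference with identical antigen, adjuvant, buffer and thimerosal. Reference and sample should be diluted identically and run together. They should fit a four-parameter curve to each reference, fix its plateaus and slope for that formulation alone, and calculate percent remaining as 100 × reference EC50/sample EC50.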